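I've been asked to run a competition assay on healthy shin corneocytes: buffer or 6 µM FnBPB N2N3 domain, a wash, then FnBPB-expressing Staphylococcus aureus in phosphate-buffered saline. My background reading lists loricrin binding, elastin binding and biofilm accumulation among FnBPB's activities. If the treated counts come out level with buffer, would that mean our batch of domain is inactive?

That last activity bothers me, because my plug comes from a protein that may stick to itself. A plug like that could open one binding site as it closes another. Perfectly active domain might fill the skin ligands and then anchor bacteria through their FnBPB. I'd throw out good protein, or decide that the ligands don't matter.

Level counts alone won't tell me, then. This domain can leave adherence unchanged and form bacterial clumps even without added zinc, though bridging is only a possible reason.

I'll block mainly with the ClfB domain, which shares loricrin, and keep buffer, FnBPB and nonbinding ClfA for comparison, with every protein at 6 µM. I'll score clumped bacteria as well as totals. If ClfB inhibits, ClfA doesn't, and FnBPB gives level counts with new clumps, I'll suspect bridging. If its counts are level without clumps, I'll test the batch's activity and titrate it.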